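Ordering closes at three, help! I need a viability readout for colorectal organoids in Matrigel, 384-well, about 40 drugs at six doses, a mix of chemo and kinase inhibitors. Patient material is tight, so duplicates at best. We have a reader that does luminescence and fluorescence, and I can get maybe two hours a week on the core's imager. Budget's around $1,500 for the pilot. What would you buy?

Buy 100 mL of CellTiter-Glo 3D. It lyses organoids in Matrigel, is sensitive enough for scarce material and needs no imager time. Add white, clear-bottom 384-well plates, white backing seals and staurosporine. That should fit within $1,500 if you already have the drugs and Matrigel, but check your pricing.

Duplicates take 480 wells, so allow two plates per line, with PBS in the outer wells. The reagent should cover about four lines. Start with 500 to 1,000 cells per well as small, strained fragments in 30 µL of 5 to 10% Matrigel, kept cold and mixed often. Dose after two or three days and read five days later. Give each plate at least 12 matched DMSO wells and eight with 2 µM staurosporine.

To read, bring everything to room temperature, add an equal volume of reagent, shake for five minutes and wait 25. Try a controls-only run first, aiming for a Z′ around 0.5, since duplicates won't forgive uneven seeding.

Also read a few wells on a separate plate on dosing day. That baseline helps separate arrest from killing, which matters for kinase inhibitors. Spend your imager time on brightfield checks of seeding and hits.

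Resazurin is cheaper and better if you need the organoids alive afterwards, but is less sensitive at these cell numbers.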